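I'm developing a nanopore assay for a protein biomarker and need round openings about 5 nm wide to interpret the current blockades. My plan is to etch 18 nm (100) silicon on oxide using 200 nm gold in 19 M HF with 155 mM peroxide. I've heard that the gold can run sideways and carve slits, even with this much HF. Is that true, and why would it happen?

Yes. Under those conditions the particles travel along the film and cut slits less than 10 nm wide and up to several micrometers long. Your bath is HF-rich by bulk silicon standards, but it carries roughly eight times the peroxide this film needs.

The likeliest explanation is that plentiful peroxide keeps the gold attached and etching, whereas with little peroxide it comes off on meeting the oxide. A less favored reading is that scarce peroxide merely slows its travel.

Dropping to about 20 mM peroxide at the same HF level consistently gives round pores, about 4–5 nm wide. Stopping at 40 or 80 mM is unreliable. Before interpreting any blockades, survey SEM fields several micrometers across for the circular oxide undercuts, 200–300 nm wide, that mark the pores. Some will still have tracks beside them.

For your assay chips, mix fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume. A small splash on skin can be fatal, so take full HF precautions. Etch for 60 seconds in this bath instead of the one you planned.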